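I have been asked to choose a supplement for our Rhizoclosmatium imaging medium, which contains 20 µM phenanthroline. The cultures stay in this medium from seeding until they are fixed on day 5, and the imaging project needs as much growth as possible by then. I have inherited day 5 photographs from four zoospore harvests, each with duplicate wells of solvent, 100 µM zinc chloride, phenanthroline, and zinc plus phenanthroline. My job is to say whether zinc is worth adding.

The standard analysis compares covered area at the end of exposure, and its weakness is that living but arrested spores score much like dead ones. That matters when someone wants to know whether a metal preserves viability. For that question, I would move every well into plain medium and measure again about four days later.

These cultures, however, are fixed on day 5 without ever leaving the chelator. A spore that could have grown afterwards contributes nothing to the project. Growth during exposure is exactly what we need to measure, so the existing photographs will do.

First, I will confirm that seeding density and imaging settings matched across treatments. I will also look through the zinc images for precipitate, which could be mistaken for cells.

Second, I will apply one segmentation rule throughout and divide cell-covered area by total imaged area, giving one fraction per well.

Third, I will inspect the controls. The solvent wells should have grown normally, and phenanthroline alone should have reduced coverage. If zinc alone looks harmful, I will suggest trying a lower concentration.

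Fourth, I will subtract the mean fraction with phenanthroline alone from the mean fraction with both compounds. Plotting this difference for each harvest will show whether one batch is driving it.

Fifth, I will fit a beta mixed model with zinc, chelator and their interaction as fixed effects and harvest as a random effect. With one reading per well, it needs no time term. I will report the difference with its confidence interval, adjusting for multiple comparisons if I test other contrasts.

Finally, I will recommend zinc if it gives a consistent gain large enough to help the imaging. I should tell the team that it might work simply by binding phenanthroline, which could defeat their reason for including the chelator. If there is no gain, I will write that zinc did not detectably improve five-day growth in this medium.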